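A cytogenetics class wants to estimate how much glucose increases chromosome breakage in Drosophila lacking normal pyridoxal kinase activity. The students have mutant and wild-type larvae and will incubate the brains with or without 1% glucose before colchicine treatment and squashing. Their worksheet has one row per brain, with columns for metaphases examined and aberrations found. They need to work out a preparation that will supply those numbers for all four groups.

Aberration counts come from readable metaphases, and colchicine supplies these by removing the spindle so that mitosis stalls. Equal doses give equal arrest only if spindles respond equally in every group.

Here they do not. Let r be the fraction of mitotic cells retaining a spindle. Among M mitotic cells, M × (1 − r) have lost it. For wild type, and for mutants without glucose, r is near zero. For mutants in 1% glucose it is about 0.4, leaving only about 0.6M without spindles.

A useful additive must therefore lower r without changing breakage. Pyridoxal phosphate lowers r but suppresses breaks, so it belongs only in rescue controls. Tyrosine brings r to roughly 0.2 with no detectable change in breakage. It may counter microtubule stabilization linked to loss of tubulin's terminal tyrosine, although this is unproven. Giving it to every group keeps genotype and glucose as the only variables.

The procedure follows from this reasoning.

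1. Dissolve tyrosine in warm 0.7% NaCl, cool, and add fetal bovine serum to 10%. The final tyrosine concentration should be 1.7 mM, or 0.31 mg/mL.
2. Start each genotype, with and without 1% glucose, in 2 mL of this medium at 25°C.
3. Add colchicine to 10 µM at 2.5 hours. At four hours, apply hypotonic treatment and fix.
4. Seek 800 metaphases across eight or more brains per group, and compute 100 × aberrations / metaphases for each row. If shattering makes the numerator uncountable, switch all groups to the percentage of cells with aberrations.
5. Estimate r from parallel brains immunostained for tubulin, and treat anaphases as signs of escape.
6. Score additional glucose-treated mutants without tyrosine, since the premise that it spares breakage has only modest support.

These values of r apply to one allele at 1% glucose. With another sugar or cell type, look for surviving spindles first.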